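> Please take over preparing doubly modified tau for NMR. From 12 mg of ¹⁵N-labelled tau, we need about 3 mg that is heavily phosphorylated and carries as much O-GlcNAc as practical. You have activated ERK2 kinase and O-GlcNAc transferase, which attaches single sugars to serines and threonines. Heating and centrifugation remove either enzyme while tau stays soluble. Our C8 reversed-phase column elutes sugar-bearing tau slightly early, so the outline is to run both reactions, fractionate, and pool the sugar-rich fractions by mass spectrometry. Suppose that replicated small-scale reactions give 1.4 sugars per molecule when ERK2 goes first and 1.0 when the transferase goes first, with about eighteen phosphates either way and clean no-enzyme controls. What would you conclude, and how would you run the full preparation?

At first sight I should use ERK2 first, since that gives 40% more sugar with no loss of phosphate. Replication and clean controls make the difference credible. Phosphorylated tau may be a better transferase substrate, although that order also preheats the tau and may carry over kinase buffer, so I can only conclude that the sequence of treatments matters. Sugar loss on heating seems unlikely to explain it, because the linkage is fairly stable near neutral pH.

But I need just 3 mg from 12 mg, so what matters is the best fraction I can recover. The column separates by hydrophobicity, and a sugar moves tau only slightly. Phosphates also change retention, and an average of eighteen means a mixture of many counts and positions. That spread could easily swamp the sugar shift. Mass spectrometry would describe the overlapping fractions without separating them, leaving me near 1.4 sugars.

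Reversing the enzymes doesn't help if I still fractionate last. I could, however, run the column between the reactions, when sugar is the main source of variation.

Would that repay starting at 1.0? With a roughly Poisson distribution, 37% of molecules have no sugar, 37% have one, and 26% have more. Merely removing the bare protein gives about 1.6, and the best 40% averages about 1.9. Real resolution will be poorer, but there is room to beat 1.4. The eighteen phosphates obtained either way suggest that ERK2 will accept the enriched material, and heating removes it without another separation.

I think this route is more likely to win, although the margin depends on column resolution. I'll first pass some of the small-scale transferase product over C8 to confirm that the early 40% exceeds 1.4 sugars. With that confirmed, I'll glycosylate all 12 mg, heat and spin, fractionate, and pool the richest 4 to 5 mg by mass spectrometry. That pool gets dried, redissolved and phosphorylated with ERK2, then heated, spun and exchanged into NMR buffer to leave about 3 mg.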